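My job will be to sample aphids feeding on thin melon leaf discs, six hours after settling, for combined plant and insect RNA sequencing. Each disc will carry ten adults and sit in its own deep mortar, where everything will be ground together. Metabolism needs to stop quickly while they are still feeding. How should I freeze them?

Pouring liquid nitrogen straight in is the obvious choice, though that sends moving liquid over lightly attached objects, which can leave before they are measured. Cultured intestinal glands come loose in magnesium-free washes, probably because their adhesion needs magnesium, and the hormone signal drops. Nitrogen likewise knocks aphids off and pulls out their stylets, which is why people locating stylet tips freeze through the leaf from the far side.

But that precaution preserves an arrangement, and I am making a homogenate in the vessel I freeze in. Insects and leaf all end up in one powder. This is ordinary snap-freezing for extraction, where direct contact works well. I'll pour the nitrogen onto the sample, grind it frozen, and add lysis reagent before it thaws.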